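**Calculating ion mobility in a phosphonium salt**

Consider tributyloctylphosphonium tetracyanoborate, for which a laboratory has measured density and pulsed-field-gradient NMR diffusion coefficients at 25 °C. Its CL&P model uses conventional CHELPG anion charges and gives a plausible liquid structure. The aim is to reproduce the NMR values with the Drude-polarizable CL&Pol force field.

Replace the anion charges first. Despite the plausible starting structure, CHELPG can drive polarizable tetracyanoborate into aggregates, cutting diffusion to between about a quarter and a seventh of its proper value. Calculate atomic dipole moment corrected Hirshfeld (ADCH) charges from the optimized wavefunction, equalize equivalent atoms, and retain a net charge of −1. Then attach the Drudes. Reduce Lennard-Jones well depths for cation–anion pairs alone; including like-ion pairs makes diffusion some ten to twenty times too fast. Because few liquids underpin this advice, verify both measured properties before production.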